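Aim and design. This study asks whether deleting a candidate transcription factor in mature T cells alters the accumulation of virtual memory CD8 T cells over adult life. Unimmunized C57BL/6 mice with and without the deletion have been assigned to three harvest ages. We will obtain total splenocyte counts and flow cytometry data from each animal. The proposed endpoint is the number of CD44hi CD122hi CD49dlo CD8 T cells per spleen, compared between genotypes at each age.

The primary endpoint will be restricted to Ly49− cells, because the proposed gate also holds many Ly49+ CD8 regulatory T cells. These crest in middle age while virtual memory cells go on rising, and they apparently lack the latter's requirement for T-bet. Their contribution can thus vary along both axes of our design and mask an effect of the deletion.

All samples will receive anti-Ly49 clone 14B11 on a separate fluorochrome. With f denoting an individual mouse's Ly49+ share of the gate, the endpoint will be gated cells per spleen × (1 − f). No average f will be substituted. Ly49+ cells will be analyzed as a secondary endpoint, and any sorting will keep the fractions apart.

We will inspect CD122 intensity for shifts between genotypes and enlarge any group older than 20 months, when variability is high.

Because reports from other laboratories are inconsistent, the analyst must verify Helios enrichment in Ly49+ cells, plot f by group, and present the comparison with and without the split.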